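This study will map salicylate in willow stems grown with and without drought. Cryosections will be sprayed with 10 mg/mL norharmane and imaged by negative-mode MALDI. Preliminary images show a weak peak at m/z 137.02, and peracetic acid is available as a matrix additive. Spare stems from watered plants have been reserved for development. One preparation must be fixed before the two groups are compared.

We will test peracetic acid in small increments, at 0, 2, 3.5, 5 and 7 mM, and examine every coating on the stem itself under polarized light. On animal tissue, the benefit is confined to the neighborhood of 5 mM, where crystals are finest and most uniform. Little changes at 1 mM, and 10 mM suppresses signal, so a fourfold dilution series could pass over the useful range. Transfer to plant tissue is unproven, and this screen will check it.

Each condition will use three sections bearing equal dried droplets of 1 mM salicylate. Adjacent unspotted areas will show the native contribution. Gain will be the mean droplet intensity at m/z 137.02 divided by that under plain matrix. We will not normalize to a labeled standard at this stage, since that would cancel shared enhancement.

The selected concentration must give fine, even crystals and a gain beyond replicate variation, with ties resolved downward. Before comparing groups, we will check for delocalization and confirm the fragment at m/z 93.03.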